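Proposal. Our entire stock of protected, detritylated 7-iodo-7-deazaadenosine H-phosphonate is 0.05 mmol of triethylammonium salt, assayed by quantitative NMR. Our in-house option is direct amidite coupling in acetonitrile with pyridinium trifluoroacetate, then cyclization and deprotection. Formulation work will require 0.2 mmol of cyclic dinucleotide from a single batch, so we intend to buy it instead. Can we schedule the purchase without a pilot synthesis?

Review. Salt weights can mislead, but the NMR assay settles the inventory. The in-house option does drop a customary step, and losing a step's hidden benefits can make a sound route look inadequate.

Here, omitting dichloroacetic acid and pyridine leaves a poorly soluble salt whose coupling extra activator or ethylthiotetrazole won't restore. That treatment is worth keeping in a synthesis even without DMT, since it improves solubility, probably by changing the salt form, and permits coupling without added activator.

To mislead this decision, however, the lost yield would have to separate enough product from too little. Even perfect conversion supplies only a quarter of your requirement. Schedule the purchase, with no need to compare treated and untreated couplings.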